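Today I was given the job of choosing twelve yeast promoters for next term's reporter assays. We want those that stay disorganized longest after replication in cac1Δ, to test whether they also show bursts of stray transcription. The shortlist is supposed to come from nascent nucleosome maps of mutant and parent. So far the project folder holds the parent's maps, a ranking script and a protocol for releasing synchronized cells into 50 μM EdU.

A quick shortlist could send us after promoters that respond to replication stress. The parent copes with that much EdU, but cac1Δ can mount a checkpoint response and make very poor progress through S phase. Neither the script nor later sampling would disentangle that from slow assembly. Since the evidence is just a qualitative observation, I'll look at cell-cycle progression and Rad53 phosphorylation in our stocks, plus and minus label.

For the ranking, I need density-labelled maps, including new ones for the parent. Both strains will grow on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until fully heavy. They then get 90 minutes of alpha factor, an additional hour arrested in light medium, and an EdU-free release at 23°C. From samples fixed across S phase, I'll purify MNase fragments and use CsCl gradients to split replicated heavy-light DNA from unreplicated heavy-heavy DNA for sequencing.

Before scoring anything, I want to see early heavy-light reads spreading from origins similarly in the two strains. Then I'll rank promoters by how long the fractions' peaks stay different in the mutant relative to the parent, at matched DNA ages. Missing the first five minutes is acceptable when I'm looking for the slowest to recover.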